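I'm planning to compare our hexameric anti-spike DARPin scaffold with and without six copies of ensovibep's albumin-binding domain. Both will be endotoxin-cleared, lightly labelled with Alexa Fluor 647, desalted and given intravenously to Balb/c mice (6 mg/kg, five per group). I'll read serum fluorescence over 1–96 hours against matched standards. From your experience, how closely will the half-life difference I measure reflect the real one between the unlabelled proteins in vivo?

I'd expect it to track the real difference well, since you're following both proteins with the same label against matched standards. What could undo that is the dye changing clearance, or fluorescence lingering after the protein has gone. Heavy labelling can speed liver uptake, but a few hydrophilic dyes on a large hexamer should do little, and both constructs carry them. Desalting removes free dye, and small labelled breakdown products clear quickly through the kidneys, so they shouldn't build up in serum. Neither effect is likely to rival albumin binding and FcRn recycling. So the straightforward reading holds, and your measured difference should be a good estimate for the unlabelled proteins.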